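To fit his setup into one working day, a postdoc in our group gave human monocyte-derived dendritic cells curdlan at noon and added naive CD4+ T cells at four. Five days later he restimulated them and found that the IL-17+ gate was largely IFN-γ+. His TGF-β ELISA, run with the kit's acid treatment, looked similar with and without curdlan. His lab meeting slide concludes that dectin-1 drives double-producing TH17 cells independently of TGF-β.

Neither part of that conclusion is secure, chiefly because the T cells arrived the same afternoon. Curdlan-treated dendritic cells activate TGF-β through MMP14 and integrin αvβ8, and β8 protein only emerges after roughly eight hours. T cells that start responding earlier lack this check on IFN-γ, and the remaining days do not undo the effect. With two days of priming, the same stimulus can give the opposite picture.

The decisive repeat compares 3 h with 48 h of priming within each donor, alongside unstimulated cells. He should use one dendritic cell per naive T cell and restimulate after five days. A parallel set of short-primed wells needs active TGF-β1 at 20 ng/ml. If timing explains his result, either waiting or supplementing should take co-producers from around three quarters of IL-17+ cells to around one fifth. Conversely, blocking TGF-β receptor II with 5 µg/ml antibody after long priming should bring them back to about two thirds.

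His ELISA counts latent and active TGF-β together, and that sum can stay flat throughout activation. He should use reporter cells at several times, including the start of co-culture. This also tests whether 48 h is sufficient in his hands, which matters because the guidance rests on a few donors in a single laboratory.

For every condition, he should show the percentage of T cells making IL-17 and the proportion of those also making IFN-γ. Sorted IL-17+ cells can then be tested for the pathogenic signature (IFNG, TBX21, IL1R1, CXCL3) and the non-pathogenic one (IL10, MAF, PTGDS), though neither proves behavior in vivo. Persistent co-production after long priming would warrant checking for blocked type I interferon signaling or excess IFN-β. Excess also shrinks the IL-17+ population.

Meanwhile, the slide should specify four-hour priming and say that TGF-β may not yet have been activated.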